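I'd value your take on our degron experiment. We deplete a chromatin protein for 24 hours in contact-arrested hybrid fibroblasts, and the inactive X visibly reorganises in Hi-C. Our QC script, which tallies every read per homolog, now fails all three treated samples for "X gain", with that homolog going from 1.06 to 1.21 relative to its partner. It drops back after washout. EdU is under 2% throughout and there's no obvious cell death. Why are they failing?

They're almost certainly failing because the script counts intrachromosomal (cis) pairs, which can inflate the inactive X, probably because folding affects contact recovery. The inflation can grow when it reorganises, so normalising to untreated cells won't reliably cancel it. A real 14% rise would need substantial replication or selective cell loss, and your EdU, survival and washout results argue against both.

I'd keep all three samples and switch the script to interchromosomal (trans) pairs, deduplicated and with MAPQ of at least 30 at both ends. Exclude pairs joining the two Xs and assign each end by its own SNPs. Divide the inactive/active X ratio by the same parental ratio summed over autosomes, omitting aneuploid ones. A result near 1, within the autosomal spread, with the excess confined to cis, points to a contact artifact.

Trans counts might also respond to compaction or position, so confirm with allele-specific ddPCR or shallow sequencing of genomic DNA. Untreated and treated cells should give matching ratios. Existing ChIP inputs are a reasonable fallback.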